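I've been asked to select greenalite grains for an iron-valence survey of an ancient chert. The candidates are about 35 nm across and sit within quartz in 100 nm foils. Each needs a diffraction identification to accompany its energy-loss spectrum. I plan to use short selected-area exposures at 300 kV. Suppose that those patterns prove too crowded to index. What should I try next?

My instinct would be a smaller probe, but the unwanted crystal lies above and below the wanted one. Narrowing a beam can't avoid material along its own path, and stacked lattices scatter each other's beams into additional spots. Even a nanobeam would cross about 65 nm of quartz. I could discard good greenalite as unidentifiable, or accept another silicate on the strength of a spurious reflection.

What helps is an unexplained practical fact: in chert foils of this thickness, quartz turns amorphous under the beam ahead of greenalite. Short exposures would be keeping the interference alive, so my next move is more dose.

That fixes the order of work. A lattice can survive while its iron changes valence, so I'll take the spectra first, with a defocused probe, along with calibration and texture images. Then, practising on a spare grain, I'll record a starting pattern and expose the full selected area at normal imaging intensity. I'll condense gradually if necessary, never to a point, until the quartz gives just a halo near 4 Å. At the same tilt, the mineral spots should stay put, while new ones at 2.97 and 2.53 Å would suggest decomposition to magnetite. Finally I'll turn each plate edge-on, and label its earlier spectrum as greenalite only if I find both 7.2 Å layers and the roughly 23 Å superlattice.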